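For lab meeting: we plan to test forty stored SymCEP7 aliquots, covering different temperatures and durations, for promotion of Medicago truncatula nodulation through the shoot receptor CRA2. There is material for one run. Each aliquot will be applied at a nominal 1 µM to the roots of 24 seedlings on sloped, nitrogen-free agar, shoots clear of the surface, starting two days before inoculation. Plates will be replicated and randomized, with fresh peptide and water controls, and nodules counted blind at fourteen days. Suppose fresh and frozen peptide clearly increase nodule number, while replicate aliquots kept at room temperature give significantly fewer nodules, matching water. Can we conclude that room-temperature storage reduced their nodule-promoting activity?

The claim is about the activity of the aliquots, so I need to know whether anything besides storage could make the room-temperature ones behave like water.

The peptide is itself a nitrogen source on nitrogen-free agar. But 1 µM of a roughly fifteen-residue peptide supplies only about 20 µM nitrogen, far below the millimolar levels that usually suppress nodulation, and the frozen aliquots supply the same amount. Any counterion or solvent from the stock is likewise shared. CEP peptides can also alter root growth, which could change the number of infection sites. That would affect how the peptide increases nodule number, but losing that effect would still be a loss of nodule-promoting activity.

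CRA2 acts in the shoot, and my shoots never touch the agar, so delivery could have been a problem. The clear response to fresh and frozen peptide shows that root application works here. Plate position and counting bias are covered by replication, randomization and blinding, while agreement among replicate aliquots argues against one bad tube.

Warm storage could do more than break down peptide. It could encourage adsorption to the tube or consumption by microbes, but both are ways for a stored aliquot to lose activity. A newly formed inhibitor masking intact peptide would have to survive dilution and cancel the stimulation almost exactly across replicates, which seems unlikely. Finally, 1 µM may be saturating, so I could miss partial losses in frozen samples, but saturation cannot create a drop to the water level.

I see no remaining risk that warrants changing the single run, so I would go ahead as planned. With that result, I would conclude that room-temperature storage for the durations tested reduced the aliquots' nodule-promoting activity.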